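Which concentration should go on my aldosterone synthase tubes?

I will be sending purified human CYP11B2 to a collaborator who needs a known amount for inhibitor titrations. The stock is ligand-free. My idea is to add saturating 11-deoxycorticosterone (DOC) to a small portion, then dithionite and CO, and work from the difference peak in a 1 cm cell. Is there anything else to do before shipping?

The standard difference assay counts only enzyme that reaches the ferrous CO state, and it won't show you what stayed behind. The close relative CYP11B1 is only partly reduced by dithionite when saturated with DOC, and its assay can come out low. CYP11B2 can reduce incompletely too. If, as seems likely, leftover ferric enzyme explains the shortfall, you should expect an undercount and check for it.

Record absolute spectra before dithionite, after dithionite and after CO. You want a peak near 448 nm, with none near 392 nm (unreduced enzyme) or 420 nm (suggesting P420). From the CO-minus-reduced trace, calculate µM as (ΔA450 − ΔA490) / 0.091. Compare that with A393 / 0.096 from an unreduced portion made high spin with 400 µM DOC.

Should the CO figure fall short, repeat with about 1 µM enzyme and 5 mM Cymal-5 detergent replacing DOC. Wild-type CYP11B1 converts fully that way, and if your enzyme follows suit, the 392 nm peak will disappear.

Put the CO figure on the tubes only with clean conversion and agreement. Failing that, ship with the A393 estimate, corrected for dilution.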